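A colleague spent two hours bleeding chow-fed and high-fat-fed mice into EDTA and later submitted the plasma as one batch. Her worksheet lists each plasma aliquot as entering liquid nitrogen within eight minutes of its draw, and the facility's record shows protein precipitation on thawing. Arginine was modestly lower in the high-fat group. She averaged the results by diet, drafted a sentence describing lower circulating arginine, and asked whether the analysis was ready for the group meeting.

The eight minutes between each draw and freezing is the detail that matters. Although the session lasted two hours, none of the blood spent that time waiting to be separated.

Trouble can arise when mouse whole blood stays on ice until a group is finished. After about two hours, plasma arginine can be under 20 µM and ornithine over 150 µM, probably because arginase converts one to the other. The evidence for that is preliminary, but such a loss would dwarf an ordinary diet effect. Her times show that each tube was spun as it was collected. The facility also removed protein on thawing, which dealt with the arginase in plasma itself. The delay behind the problem is absent, so her ordinary analysis is the right one.

She can finish it in the usual order.

1. Match each sample to its animal and diet, and confirm that the assay's calibration and quality controls passed, as for any run.
2. Plot arginine and ornithine for individual mice, so that the audience can see the spread behind the averages.
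3. If she wants global arginine bioavailability, divide each mouse's arginine by the sum of its ornithine and citrulline before averaging.
4. Compare the diets with her planned statistical test, and give the difference with its confidence interval.
5. State the anticoagulant, the time to freezing, the storage conditions, and the deproteinization step in her methods.

She has no reason to repeat the collection or adjust the values. A comparison of held and promptly separated blood is also unnecessary, because she has no holding period to validate. Submitting the frozen aliquots together does not change any of this. She can present the measurements as circulating concentrations and keep her sentence, worded as firmly as the statistical comparison supports.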